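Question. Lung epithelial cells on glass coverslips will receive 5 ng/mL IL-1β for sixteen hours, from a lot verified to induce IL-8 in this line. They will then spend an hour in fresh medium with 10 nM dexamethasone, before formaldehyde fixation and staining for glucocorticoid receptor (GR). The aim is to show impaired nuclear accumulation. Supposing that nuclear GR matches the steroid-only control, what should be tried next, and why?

Model answer. Inactive cytokine is the obvious worry, but this lot is known to stimulate these cells.

More telling is that the treatment ends before the test begins. Such a design asks both whether an effect develops and whether it outlasts its stimulus. The time taken to establish a state says little about how long it will last unsupported, so a real effect can give a null result.

Here the fresh medium takes away the IL-1β for the very hour in which GR enters the nucleus. The comparison will understate the inhibition, and one might wrongly decide that these cells are insensitive, or waste weeks on higher doses.

In this system, overnight IL-1β lowers steroid-driven nuclear GR by about 30% when it remains present during the challenge. Neither pretreatment alone nor simultaneous addition alone gives a clear reduction, and the reason is unknown. The next experiment should therefore keep the dose and timing, and add 5 ng/mL IL-1β again with the dexamethasone. Run four steroid-treated arms, with cytokine in neither phase, overnight only, during the challenge only, and in both. Give all of them identical medium changes, and include vehicle and cytokine-only controls. Expect roughly 70% of the steroid-only signal with continuous exposure, and interpret the washout arm only once that inhibition has appeared beside it.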